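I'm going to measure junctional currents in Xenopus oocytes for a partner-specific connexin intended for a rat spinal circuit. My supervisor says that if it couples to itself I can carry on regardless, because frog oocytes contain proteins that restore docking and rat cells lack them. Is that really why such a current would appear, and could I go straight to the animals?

That explanation is only a possibility. A variant can self-couple in oocytes and not detectably in mammalian cells, but nobody has established why. High expression might instead expose weak docking in any host, including rats.

If you see that current, measure self-docking in HEK293FT cells across doses reaching beyond your planned spinal expression. Include wild-type, partner and negative controls, verify delivery to the membrane, and follow with paired recordings in Cx43/Cx45 double knockouts. Self-coupling at the level you require calls for redesign. With background readings, proceed to rats and include self-paired animals.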